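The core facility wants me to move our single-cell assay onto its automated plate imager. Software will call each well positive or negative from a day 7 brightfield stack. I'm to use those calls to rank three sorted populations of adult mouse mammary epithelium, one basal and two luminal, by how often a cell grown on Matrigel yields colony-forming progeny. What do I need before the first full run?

I need to know what the negative wells contain. By eye, about half the CD61+ luminal wells holding colony-forming cells get missed, against few basal ones, which distorts rankings. Whether an imager shares this problem isn't established.

I'll image pilot wells from all three populations, replate every one individually, negatives too, and match colonies to calls. One population passing won't clear the others. Close agreement throughout means I can use the software. If misses change the comparison, I'll rank by the fraction yielding colonies on replating, keeping output per clone separate.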